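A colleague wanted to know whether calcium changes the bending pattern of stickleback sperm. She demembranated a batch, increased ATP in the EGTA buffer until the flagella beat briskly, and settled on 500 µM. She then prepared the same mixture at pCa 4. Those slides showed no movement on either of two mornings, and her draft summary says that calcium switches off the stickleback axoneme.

Repeat the calcium slides with less ATP, beginning near 50 µM, before keeping that conclusion. The recipe was tuned for speed without calcium, but speed and the share of cells that restart can move in opposite directions. Zebrafish sperm beat faster yet reactivate less often as ATP rises, and at pCa 4 they can stop altogether around 150–200 µM. Because some continue in EGTA, her moving controls cannot clear the recipe.

She should split one preparation across 50, 100, 150, 200 and the original 500 µM ATP, each in EGTA and at pCa 4. Every mixture should contain 50 µM ADP, which narrows the spread of frequencies. The stripped sperm should stay on ice and be used within the hour. For each slide, she needs the share beating as well as their rate.

If movement returns, the concentration with the most steady beaters in calcium becomes the recipe for both conditions. The zebrafish figures are thinly supported and may not transfer, so only this series can show whether ATP contributed to her still slides.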